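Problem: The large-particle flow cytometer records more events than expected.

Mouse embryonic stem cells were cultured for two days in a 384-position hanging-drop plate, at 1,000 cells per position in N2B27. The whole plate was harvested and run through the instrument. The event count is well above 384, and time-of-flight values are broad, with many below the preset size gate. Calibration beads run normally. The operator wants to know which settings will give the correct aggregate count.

These drops contained serum-free N2B27, in which the cells usually form multiple aggregates of differing sizes. The extra events may therefore be real. Expecting one per position borrows from drops with serum and LIF, or from round-bottomed wells. Do not tighten the gate to reach 384, because that exaggerates size and uniformity.

No dependable multiplier is established. Image about ten undisturbed positions on a matching plate, and predict events as 384 × mean aggregates per position × fraction recovered. Set the gate to admit the smallest aggregates seen, and report the entire distribution.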